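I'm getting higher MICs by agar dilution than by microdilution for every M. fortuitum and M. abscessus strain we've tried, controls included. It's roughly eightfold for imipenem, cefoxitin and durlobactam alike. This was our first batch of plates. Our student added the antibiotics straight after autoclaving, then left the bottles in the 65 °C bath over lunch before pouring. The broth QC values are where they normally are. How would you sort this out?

The drugs were almost certainly degraded by heat. All three are unstable in hot agar, and a shift in every strain with normal broth QC points to the plates. Discard the batch and its MICs, without applying a correction factor.

For the next batch:

- Cool the agar to 48 to 50 °C in a bath before adding any supplement, then add the drug last.
- Use fresh stocks or single-use aliquots from −80 °C, corrected for potency. Add 2 mL of 10× drug to 18 mL of agar, mix and pour immediately.
- Dry briefly and use the same day, particularly for imipenem.
- Spot about 10⁴ CFU, incubate at 30 °C and read as soon as the drug-free control has grown well, usually at 3 to 4 days.

Before testing the collection, run one control strain on the new plates, any leftover old ones and broth, using the same suspension. A drop towards the broth MIC on the new plates confirms a preparation problem. Including E. coli ATCC 25922 on Mueller-Hinton agar gives an overnight potency check.

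If the gap remains, check the dilution arithmetic, since the similar shift across three drugs could also reflect a shared error. Then compare medium and reading day, as Middlebrook agar and late reads can raise MICs. A one-dilution difference is ordinary, and broth remains the reference method.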